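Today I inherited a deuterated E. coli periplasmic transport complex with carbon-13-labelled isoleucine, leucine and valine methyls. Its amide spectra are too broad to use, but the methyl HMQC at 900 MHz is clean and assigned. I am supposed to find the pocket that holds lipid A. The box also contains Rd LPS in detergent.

Observing methyls improves my sensitivity, but the ligand still has to reach the pocket. Rough LPS disperses poorly, and detergent may not rescue it. I will begin with smooth LPS, letting its hydrophilic O-antigen do that job.

I will go from 0.1 to roughly 0.8 mg/mL in plain buffer, accepting slight movements that never saturate. At each step I will compare intensities with the ligand-free spectrum before continuing. Entire domains can disappear around 0.2–0.5 mg/mL, probably through micelle binding, which would locate no pocket. The precedent is narrow, so I will check that shifted methyls are spatial neighbours.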